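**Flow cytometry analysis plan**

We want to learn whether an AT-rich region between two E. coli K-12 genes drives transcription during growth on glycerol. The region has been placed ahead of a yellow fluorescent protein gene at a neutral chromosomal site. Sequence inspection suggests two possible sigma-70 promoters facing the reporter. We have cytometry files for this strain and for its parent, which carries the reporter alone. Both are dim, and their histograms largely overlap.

The primary comparison will be between the intact region and the same region with all its promoters inactivated. The parent cannot define zero, because an insert may reduce read-through, disrupt a junction promoter, or alter message stability or translation. If background falls, a real promoter may only restore fluorescence to the parent's level. Collecting more cells or cultures would leave that error untouched.

1. We will locate candidate −10 elements on both strands, using start sites from primer extension where possible.
2. We will disable each with one substitution, either adenine to thymine at −11 or thymine to adenine at −7. Length, junctions and regulator sites will be preserved. We will note any −10 region shared by divergent promoters, since one change may disable both.
3. We will build each single mutant and a mutant lacking every candidate. Only the latter will serve as background, because removing one promoter can relieve interference with the other.
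4. We will grow independent cultures of the intact strain, mutants and parent together in glycerol medium, then measure them with identical gates and detector settings. Each culture's mean fluorescence will count as one observation.
5. We will calculate activity as the intact mean minus the fully inactivated mean, with standard error √(SE₁² + SE₂²), using the standard errors of those two means.
6. We will call the region active if inactivation reproducibly lowers fluorescence, even if the intact strain is no brighter than its parent. Otherwise, we will report no activity detected from these elements on glycerol, as we may have missed the real promoter.
7. We will check in vitro for a transcript of the expected size that vanishes with mutation, recognizing that very weak promoters may yield little product.

If neither mutants nor transcript evidence can be obtained, the overlapping histograms will be reported as leaving weak activity unresolved. Evidence on the size and direction of background shifts is thin, so we will measure ours by comparing the fully inactivated strain with the parent.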